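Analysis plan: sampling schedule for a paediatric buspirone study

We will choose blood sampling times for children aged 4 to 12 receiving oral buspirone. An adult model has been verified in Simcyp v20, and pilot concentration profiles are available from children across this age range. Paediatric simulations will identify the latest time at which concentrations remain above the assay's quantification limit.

These concentrations arise after extensive CYP3A4 metabolism in both gut and liver. By default, v20 pairs hepatic Salem with maturing intestinal ontogeny and hepatic Upreti with none, so switching profiles changes both organs. Understated gut activity would make late samples look measurable when they are not.

Before scheduling samples, we will cross both liver functions with explicitly entered maturing, flat and Upreti gut curves. We will favour predicted/observed ratios near one at all ages. Evidence for Upreti in both organs is limited and mixed, so we will check it against the pilot profiles.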